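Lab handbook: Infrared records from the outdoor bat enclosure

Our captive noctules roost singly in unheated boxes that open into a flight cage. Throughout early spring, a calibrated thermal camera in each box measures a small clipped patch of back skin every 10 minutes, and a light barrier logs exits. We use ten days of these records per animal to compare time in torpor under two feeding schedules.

1. Gather each noctule's valid readings across all ten days. Skin may remain cool for days, even at exit, so modal and pre-exit references can both conceal torpor.
2. Set the boundary at the 80th percentile less 3°C, because this captures warmth whenever it occurs.
3. Overlay the percentile on the record and verify that it is truly warm. The rule is unvalidated and fails unless warm readings exceed roughly a fifth of the total.
4. Where it fails, present torpor time as a lower bound, because some cold periods will have counted as normal.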